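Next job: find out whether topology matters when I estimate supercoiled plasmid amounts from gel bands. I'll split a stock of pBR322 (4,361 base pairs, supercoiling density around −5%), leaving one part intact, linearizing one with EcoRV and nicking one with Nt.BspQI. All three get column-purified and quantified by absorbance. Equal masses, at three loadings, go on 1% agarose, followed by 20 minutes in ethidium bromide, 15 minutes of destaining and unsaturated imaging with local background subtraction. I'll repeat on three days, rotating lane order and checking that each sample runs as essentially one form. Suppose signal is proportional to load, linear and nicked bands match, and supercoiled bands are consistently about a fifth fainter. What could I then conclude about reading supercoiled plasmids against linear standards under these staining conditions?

The size and direction make physical sense. Your plasmid has about 415 helical turns and 21 negative supercoils. At 26° of unwinding per ethidium, roughly 290 molecules relax it, or one per 15 base pairs. Ordinary staining can exceed that, after which further binding builds positive supercoils and becomes less favourable. Linear and nicked DNA escape that strain, so their agreement points to topological constraint.

Could this be peculiar to pBR322? Both the supercoils to be removed and the binding sites scale with length, so the balance per base pair changes little among ordinary plasmids of several kilobases. Sequence is identical across your three samples, and local preferences average out over thousands of bases. Erasing a 20% effect would probably take a very small circle, unusual sequence or substantially different supercoiling density.

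Dye shouldn't run out either. A typical 50 mL bath at 0.5 µg/mL holds 25 µg, against tens of nanograms bound per band. Twenty minutes may not equilibrate the whole gel, but all lanes share that timing, and proportionality with load argues against local depletion or saturation.

You can conclude that, under these conditions, linear standards underestimate supercoiled pBR322 by about 20%, so multiply the apparent amount by about 1.25 within your tested range. That is also a reasonable approximate correction for ordinary plasmids of similar supercoiling density, though you have measured it for only one. Recheck it if the dye concentration, gel thickness or staining times change, or linearize samples to avoid needing it.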